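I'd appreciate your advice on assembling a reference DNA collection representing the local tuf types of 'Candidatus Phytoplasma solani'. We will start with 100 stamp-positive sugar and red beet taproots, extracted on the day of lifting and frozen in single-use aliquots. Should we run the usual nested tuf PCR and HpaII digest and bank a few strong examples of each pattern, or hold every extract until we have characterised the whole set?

Deterioration from repeated thawing is the usual fear with a collection, but your single-use aliquots take care of that.

What I would question is letting performance in one test decide what gets preserved. A collection chosen that way inherits the test's blind spots. Specimens that respond poorly are excluded, and different specimens that look alike are thrown out as duplicates.

Your filter would be a PCR that can fail on close to half of infected sugar beets and may do worse on red beets, though evidence there is sparse. The reason is unknown, so we can't assume that the rejects contain nothing distinctive. Choosing by HpaII pattern could also leave you distributing tuf-d DNA labelled as tuf-b.

Take your second route. After Tuf1f/Tuf1r and fTufAy/rTufAy, list the samples with faint or absent 940 bp bands. Thaw another aliquot of each and amplify with fusAF1/tufBR1, then fusAF2/tufBR1 in a semi-nested round, which should bring most into the typed set. Digest products from both systems with HpaII at 37°C and, separately, TaiI at 65°C to reveal tuf-d. Because the amplicon lengths differ, compare each with known types amplified by the same primers. Sequence the representatives you select, and bank any extracts that defeat both systems as partial genotypes, since they may carry unusual stamp variants.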